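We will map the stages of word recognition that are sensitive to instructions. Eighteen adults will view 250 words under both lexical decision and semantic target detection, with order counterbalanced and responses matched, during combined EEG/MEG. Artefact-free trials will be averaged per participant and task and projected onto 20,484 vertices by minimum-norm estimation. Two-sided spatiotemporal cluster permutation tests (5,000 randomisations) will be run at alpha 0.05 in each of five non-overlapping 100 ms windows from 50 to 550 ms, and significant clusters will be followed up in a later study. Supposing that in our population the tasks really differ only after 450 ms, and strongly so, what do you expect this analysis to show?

A cluster permutation test joins neighbouring vertices and time points that exceed a threshold, then compares each cluster with the largest clusters obtained when task labels are swapped within participants. This controls false positives across all 20,484 vertices and all time points in one window. Since each window is tested separately, the 5% error rate applies to each, provided both tails are accounted for.

The question is how much testing five windows weakens that protection. Under your supposition, four contain no true difference. If they were independent, the chance of a false cluster in at least one would be 1 − 0.95⁴, or about 19%, and correlation between adjacent windows would probably lower this somewhat. That is worth reporting, but it leaves roughly four chances in five that all the early windows are clear. It takes nothing away from detection of the late effect, and a chance cluster would be unlikely to recur in the follow-up study.

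I therefore expect one or more significant clusters at 450 to 550 ms and, most probably, none between 50 and 450 ms. Eighteen participants, each viewing 250 words under both tasks, should give good sensitivity to a strong difference. Counterbalanced order and matched responses mean that it can reasonably be attributed to the instructions.

The late clusters will probably look broad, because minimum-norm estimates spread activity over neighbouring cortex. Their edges will give only an approximate location and onset, so the appropriate statement is that the tasks differ within the last window. The design is suitable for identifying that stage and carrying it forward for confirmation.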